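Score phage growth curves long enough to catch late lysis

Some *Pseudomonas aeruginosa* jumbo phages lyse microplate cultures only after the uninfected control reaches stationary phase. The conventional virulence index stops integrating at that point, so it misses their lysis and scores them very low. Screening on that index alone could make you discard phages that appear active against many strains.

When screening for host range, integrate past stationary phase. Infect 200 µL of growing culture at OD600 0.1 with 10 µL of phage at 2 × 10⁸ PFU/mL, about 0.1 phage per cell. Read every 15 minutes for 24 hours. Divide the area under the whole curve by that of the same strain uninfected, and call the strain sensitive if the ratio is below 0.8. Report speed separately as the first time the cumulative ratio falls below 0.8. This window and cutoff are workable, though it isn't established that they give more accurate host ranges. Inspect the curves too, because brief lysis followed by regrowth could score negative.

Prefer purified phage, because toxins, tailocins or endolysins in crude lysates might lower the density without your phage multiplying. Induced prophages might do so with either preparation. Cross-check by spotting serial dilutions of 10⁹ PFU/mL phage on 0.5% top agar and looking for single plaques. This also catches pairs that the liquid assay misses, especially with Litunaviruses, siphoviruses and cloudy plaques. Jumbo plaques can be invisible at 0.5%, so their absence doesn't exclude a host. For these phages, 0.3% is workable, though plaques can grow slowly and mucoid strains can overgrow them.

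To keep the shorter window or work in another system, score triplicate 24-hour curves at both endpoints. If the calls agree, either window works for those pairs. If some pairs are consistently positive only at 24 hours, use 24 hours. This detects late suppression but not its cause, so treat hits without plaques as unconfirmed hosts.

Late lysis is known in related Elvirus jumbo phages on their isolation hosts in plant-based LB, so do not assume that all jumbo phages share it. Why they lyse late is unknown, and relevance to other species, media, biofilms or treatment isn't established.

A low conventional index can also be right: when a phage lyses only at high doses throughout the run, it correctly signals weak activity on that host in liquid. Keep that index when you need rapid lysis, as in time-limited production, or when full curves show that all candidates lyse your host before the control plateaus. Otherwise, score the full 24 hours before discarding a phage.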